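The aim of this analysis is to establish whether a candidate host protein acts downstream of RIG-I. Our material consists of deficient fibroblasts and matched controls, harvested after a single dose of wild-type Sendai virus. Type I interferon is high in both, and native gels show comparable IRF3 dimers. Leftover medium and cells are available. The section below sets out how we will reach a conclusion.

Strong, equal interferon after wild-type Sendai is compatible with the loss of a protein that contributes to signalling. This is known from limited work on TRAF6 in mouse fibroblasts, so we must check directly whether it applies to our candidate.

The primary analysis will therefore compare genotypes across stimuli. Existing strains lacking the C or V antagonist will be tested in parallel with wild-type virus, keeping dose and timing equal. Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA will provide independent RIG-I triggers.

Each branch will be scored separately, since IRF3 dimers cannot vouch for the others. For NF-κB, we will measure IL-6 in the leftover medium and confirm with IκBα transcripts. For IRF7, we will track non-α4 IFNα transcripts and secreted IFNα, including early samples because the transcript difference may invert within a day.

We will assign a role if defects appear with several stimuli and re-expression corrects them. We will call the protein dispensable in these cells only if all stimuli and branches look normal, noting that redundancy remains possible.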